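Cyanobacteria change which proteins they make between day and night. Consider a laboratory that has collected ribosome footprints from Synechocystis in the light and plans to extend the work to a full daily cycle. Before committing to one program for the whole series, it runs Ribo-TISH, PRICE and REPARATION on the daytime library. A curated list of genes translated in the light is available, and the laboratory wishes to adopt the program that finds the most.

The ranking depends heavily on what counts as finding a gene. In bacteria, Ribo-TISH mostly reports short pieces of genes, and PRICE often does too. A call spanning the last 90 bases of a 900-base gene has the correct stop codon while missing nine tenths of the protein. Scoring by shared stop, or by any overlap, awards it full credit.

Require instead that a single prediction and the gene lie on the same strand and each cover at least 70% of the other. Using coding coordinates, run:

`bedtools intersect -u -s -f 0.7 -r -a light_genes.bed -b orfs.bed | wc -l`

Sensitivity is this count divided by the number of listed genes. Because 70% is only a convention, also report results with `-f 0.01` and `-f 0.9`. Steady values suggest that lengths are about right. A sharp decline suggests truncation, which you can confirm by viewing the loosely matched genes in a genome browser.

Where genes labeled as untranslated are available, score them identically, since a program can achieve high sensitivity by calling nearly everything.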